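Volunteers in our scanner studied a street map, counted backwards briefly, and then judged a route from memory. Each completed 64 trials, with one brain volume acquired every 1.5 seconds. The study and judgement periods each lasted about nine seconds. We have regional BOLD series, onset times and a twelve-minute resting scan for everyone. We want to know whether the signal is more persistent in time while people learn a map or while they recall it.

Start with how the signal arises. BOLD is neural activity smoothed by a vascular response lasting several seconds, so neighbouring samples resemble each other. Detrended fluctuation analysis (DFA) measures persistence by asking how fluctuations grow with window size.

One phase supplies only six samples, too few for a slope. For each region, therefore, cut six volumes from every study onset and join them in order, giving 384 points. Do likewise for judgement.

For each series x, form the profile Y(k) = Σ[x(i) − mean(x)], summing from i = 1 to k. Divide Y into windows of s points, subtract a quadratic fit from each, and call the root-mean-square residual F(s). Average F(s) across sessions for each region and condition. If F(s) grows as s^H, the Hurst exponent H is the slope of log F against log s. Fit it over small scales that are straight in every condition.

A stationary fractal signal would tolerate this cutting, but task BOLD carries a trial rhythm that flattens its whole-run slope. Joining may alter that rhythm, and the shorter fitting range may emphasise vascular smoothness. These explanations are untested, but H generally rises, often by a few tenths, to near that of segmented rest. Comparison with the intact run would credit that rise to memory.

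It follows that the reference needs similar processing. Cut rest into six-volume pieces, shuffle them, join 64, and calculate H identically. Compare study, judgement and segmented rest region by region, because global averages can hide large local differences.

Check that shuffling single points gives about 0.5, and that the spectral exponent is roughly 2H − 1, allowing for nonstationarity. Measure the rise yourself, since strongly engaged regions may lack it, and refit intact runs over the same scales to gauge the fitting range's contribution.

The result is a comparative index of short-scale structure. It may include some counting activity and cannot establish long-range memory within nine seconds.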